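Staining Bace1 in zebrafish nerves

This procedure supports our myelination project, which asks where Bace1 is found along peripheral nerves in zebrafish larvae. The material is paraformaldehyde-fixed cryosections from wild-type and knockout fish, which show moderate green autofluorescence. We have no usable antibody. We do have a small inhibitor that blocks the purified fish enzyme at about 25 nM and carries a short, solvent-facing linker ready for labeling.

Most people would reach for Alexa647 to escape the green background. However, a dye this close to a small inhibitor becomes part of what the enzyme must bind, and conjugates differing only in dye can differ a hundredfold in potency. Secure binding first.

1. Couple Alexa488 first. Sulfonated rhodamines are the better opening choice for BACE1 probes, whereas the cyanine Alexa647 can give a probe that labels live overexpressing cells and misses fixed tissue. Keep Alexa568 as a second color, since its tissue contrast may be poorer.

2. Titrate the conjugate and parent together against the fish enzyme. The dye preference rests on little evidence and may not transfer to this species or inhibitor. Even a rhodamine can spoil binding. Include wells containing only probe, because its fluorescence can distort the activity reading.

3. Verify binding by a second method, to rule out an assay artifact. In fluorescence correlation spectroscopy, adding enzyme should produce a slowly diffusing component. Rank probes within one method, as apparent affinities vary between methods.

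4. Calculate the occupied fraction, c/(c + Kd), from the free probe concentration c, treating IC50 as a rough guide to Kd. Filling 90% of sites takes nine times Kd, so a weak probe leaves most sites empty at ordinary staining concentrations.

5. Pilot on the actual fixed sections, because success in live material does not establish success there. Begin with the conditions for fixed cells, 100 to 300 nM for 15 minutes at room temperature at pH 7.4, and adjust for contrast.

6. Include unfixed sections to reveal fixation trouble. If only they stain, try labeling before fixing. Intact larvae are a poor substitute, since these probes do not cross membranes.

7. Require loss of signal in knockout sections and after preincubation with about 2 µM unlabeled inhibitor. These controls separate binding from autofluorescence and sticking.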